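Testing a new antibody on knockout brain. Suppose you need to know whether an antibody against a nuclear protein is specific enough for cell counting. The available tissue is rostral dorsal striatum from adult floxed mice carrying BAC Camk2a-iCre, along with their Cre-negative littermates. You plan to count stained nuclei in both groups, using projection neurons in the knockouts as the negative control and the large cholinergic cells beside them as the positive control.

1. Take your positive control from the Cre-negative mice. This driver recombines in about 80% of striatal cholinergic interneurons as well as in projection neurons, so a good antibody will leave most of those large cells blank in knockouts.

2. Co-stain matched sections from both genotypes with the new antibody and one against choline acetyltransferase (ChAT). The interneurons make up under 2% of striatal neurons and are easily overlooked without their own marker.

3. Count antibody-positive and ChAT-positive cells separately per square millimeter. Lost staining with preserved ChAT density indicates deletion in surviving cells.

4. Estimate how much staining should persist. Measure f, the cholinergic fraction of stained cells in controls, and r, the fraction of cholinergic cells labeled in a Cre reporter cross. If other expressing cells are spared and old protein has cleared, about 1 − f × r of positive nuclei remain. This is approximate because loci recombine with different efficiencies. Expect fewer if projection neurons also express the protein.

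5. Judge the antibody against that expectation. If control interneurons stain and only about a fifth of knockout interneurons do, count the result in favor of its specificity.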